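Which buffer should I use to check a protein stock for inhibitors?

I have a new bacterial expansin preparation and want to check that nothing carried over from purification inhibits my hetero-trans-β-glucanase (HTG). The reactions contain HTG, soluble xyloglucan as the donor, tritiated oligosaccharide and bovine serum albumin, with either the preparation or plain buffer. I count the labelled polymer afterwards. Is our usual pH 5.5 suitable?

Best answer: Yes, use pH 5.5. You would choose differently if you were measuring expansin's stimulation of HTG on insoluble cellulose, which is negligible at that pH and clearest at 4.5. Your donor is soluble xyloglucan, with which expansin gives no such stimulation, so there is no hidden boost to look for. HTG's optimum gives a strong signal against which to see inhibition. Run triplicates within the linear range, keep albumin and final pH equal, and subtract inactive-enzyme blanks. Then divide counts with the preparation by counts with buffer. A ratio reproducibly below 1 indicates inhibition.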